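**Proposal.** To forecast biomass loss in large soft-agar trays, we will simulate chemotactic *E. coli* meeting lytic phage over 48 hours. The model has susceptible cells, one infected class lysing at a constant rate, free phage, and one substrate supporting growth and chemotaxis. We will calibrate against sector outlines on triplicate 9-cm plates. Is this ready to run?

**Review.** The calibration ends long before the forecast does. A model can match early behaviour while omitting a slow feedback that later dominates, such as consumers being diverted toward whatever their dead neighbours left.

In your trays, that is attractant in the lysis sector. Your model could reproduce the small plates nicely and still overstate biomass loss.

Please revise it. Real flanks can converge, reducing the sector to a narrow infection moving with the front. A single exponential latent stage wrongly keeps them diverging, and a combined substrate wrongly keeps the boundaries straight. Use L ≈ 1/CV² sequential infected stages, where CV is the latent period's coefficient of variation, and separate nutrient from attractant. Fit chemotaxis and diffusion to front speed, then check successive outlines against a 48-hour film of a 24-cm plate.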